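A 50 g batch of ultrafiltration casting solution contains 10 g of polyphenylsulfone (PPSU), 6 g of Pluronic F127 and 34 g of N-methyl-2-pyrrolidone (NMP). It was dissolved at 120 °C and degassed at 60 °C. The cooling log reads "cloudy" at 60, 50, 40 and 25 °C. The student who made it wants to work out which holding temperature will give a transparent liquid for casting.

These readings arise because heating drives this mixture apart, and more F127 lowers the temperature at which it separates. At 20 wt.% PPSU and 10–15 wt.% F127, two phases persist from 20 °C to NMP's boiling point. This batch contains 12 wt.% F127, so no warm hold can work.

It follows that mixing requires cold. Chill the sealed flask to about −16 °C, trying overnight first, then let it reach 20–25 °C unheated. Because separation restarts slowly, the liquid comes back clear, though metastable. Cast it promptly on room-temperature glass.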